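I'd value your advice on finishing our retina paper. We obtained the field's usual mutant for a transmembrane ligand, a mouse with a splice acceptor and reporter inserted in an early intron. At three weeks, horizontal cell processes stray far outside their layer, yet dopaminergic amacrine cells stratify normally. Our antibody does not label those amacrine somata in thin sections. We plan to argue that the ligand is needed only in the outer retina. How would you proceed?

Hold that claim until you have examined a complete knockout. Splicing around your insertion could leave enough ligand to pattern amacrine cells, however severe the horizontal cell defect.

1. Use germline Cre to remove an essential early floxed exon, breed out Cre, and intercross carriers.
2. Confirm by a validated western blot that homozygotes lack the ligand.
3. Measure both cell types in deletion, insertion and wild-type mice at three weeks on one background.
4. Revisit amacrine expression at several ages with an endogenous tag in whole mounts, because thin sections can miss protein near dendrites.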